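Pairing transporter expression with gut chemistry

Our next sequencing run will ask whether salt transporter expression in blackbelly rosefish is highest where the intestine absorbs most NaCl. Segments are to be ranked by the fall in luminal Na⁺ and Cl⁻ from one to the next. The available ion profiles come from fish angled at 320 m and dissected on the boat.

Ranking these profiles could assign absorption to the wrong segment. Even brief ascents apparently push seawater into the anterior intestine, adding NaCl and diluting Mg²⁺.

1. Recover new fish in aerated seawater at habitat temperature, so the intruded water clears.
2. Sample from roughly nine days onward until profiles stabilise, since the minimum wait is unknown. Avoid food and handling for the final four days to limit disturbance.
3. Compare expression with recovered profiles only, because the slope may vanish. Keep boat profiles as a capture-affected comparison.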